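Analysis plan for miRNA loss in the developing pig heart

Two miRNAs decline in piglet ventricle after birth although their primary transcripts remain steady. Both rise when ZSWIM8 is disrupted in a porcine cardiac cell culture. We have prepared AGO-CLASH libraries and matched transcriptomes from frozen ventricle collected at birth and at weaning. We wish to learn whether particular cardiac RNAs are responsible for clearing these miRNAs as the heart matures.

Candidates will be judged on how well they pair with the miRNA's 3′ end, since that contact usually drives the change in AGO that leads to degradation. Sorting by read support would favor abundant muscle transcripts and fragments that ligate easily. A site with only a few credible chimeras will therefore remain eligible.

We will first lengthen peaks by roughly 10 nucleotides on the upstream side and predict each duplex. Sites may come from 5′ UTRs, 3′ UTRs or noncoding RNAs, even predominantly nuclear ones. Each needs an exact seed match of the 6mer, 7mer-A1, 7mer-m8 or 8mer type. Mismatch runs beyond the seed may not exceed seven, and the miRNA's terminal 13 nucleotides must include six or more consecutive base pairs. After mapping sites to a vertebrate alignment, we will keep those with phyloP above zero in both the seed match and the 3′-pairing segment.

The decisive calculation comes next. We will give RNAhybrid each target and only the 3′ region of its miRNA, then rank from the most negative minimum free energy upward. Findings differ among laboratories, and the ranking may not transfer to pig heart. Before relying on it, we will see whether porcine counterparts of established triggers lead the lists for their own miRNAs. Passing offers only partial reassurance, as the rules were modeled on such triggers.

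About three candidates per miRNA will advance, once we confirm that the cultured cells express them. Two CRISPR interference guides must each elevate the miRNA while leaving its passenger unchanged. Because knockdown can act indirectly, we will then remove the genomic site in both normal and ZSWIM8-deficient cells. A remaining response to ZSWIM8 loss will prompt combined deletions, since a dominant trigger can mask a minor one.

Most candidates will probably fail. If all do, we will examine redundancy, knockdown depth and differences between culture and ventricle, and then admit less conserved or more weakly paired sites.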